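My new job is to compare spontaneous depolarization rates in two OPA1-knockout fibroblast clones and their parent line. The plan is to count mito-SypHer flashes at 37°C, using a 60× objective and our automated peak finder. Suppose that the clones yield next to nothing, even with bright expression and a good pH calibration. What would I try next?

Before loosening the peak finder, I should question the assumption that each event gives the same signal in every sample. If the manipulation interferes with making the signal, an unchanged process reads low. Droplets labelled with the dye DiD show the pattern: adding curcumin dims them, by an unknown mechanism, and can mimic reduced uptake into cells.

In my case the loss would lie before the probe, beyond calibration's reach. A flash needs a depolarization to produce a matrix alkalinization, and without OPA1 that response can nearly vanish while depolarizations carry on as usual. I'd be calling active mitochondria inactive. The picture varies from lab to lab, so these clones need testing.

I'll add 20 nM TMRM, record it alongside SypHer at least once a second, and run detection on abrupt, reversible TMRM losses, with the threshold set from baseline noise. Then I'll read SypHer at each onset, confirming that parental cells respond around nine times in ten. For all three lines, I'll report depolarizations per minute and the fraction accompanied by a flash.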